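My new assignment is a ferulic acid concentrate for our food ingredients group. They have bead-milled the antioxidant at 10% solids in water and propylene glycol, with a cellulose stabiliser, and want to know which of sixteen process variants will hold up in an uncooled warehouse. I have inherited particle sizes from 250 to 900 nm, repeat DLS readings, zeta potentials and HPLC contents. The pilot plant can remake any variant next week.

The standard move would be to sort by size drift and favour the finest, but that could reward a variant already full of growing crystals. DLS would go on describing the surviving nanoparticles while rare needles settled or stayed behind in the bottle. HPLC would count both alike, and zeta potential only bears on whether particles stick together.

Is growth plausible here? The glycol helps dissolve ferulic acid, so there is a route between crystals. Solubility relative to bulk goes as exp(2γV/rRT), with γ the interfacial energy, V the molar volume and r the radius. That makes my 250 nm material the readiest donor, and a hot warehouse would speed things along. I cannot rank anything until I have seen it magnified.

I will have all sixteen remade. On day zero I will mix each, put an undiluted drop under a coverslip and photograph twelve fields each at 200× and 500×. I must work quickly, since a drying slide could make its own crystals. My score is simply whether needles over 2 µm are there. Variants that have them go down as failing from the start and stay out of the storage comparison.

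The rest go into sealed vials at room temperature and 40 °C. On day ten I repeat the photographs and the DLS, diluting in saturated ferulic acid solution filtered at 0.1 µm so that the particles do not dissolve. Needles eliminate a variant regardless of its size record. I will pick from what is left and check it in independent runs and the actual food base. If nothing is left, shorter milling and extra stabilising polymer come next.

Given enough of both outcomes, I can fit ln[p/(1−p)] = a + bd for each condition, relating needle probability p to initial diameter d, and give −a/b with an interval as the transition. Negative b would point against fine milling. Experience with this screen is slim, so I will borrow no size cutoff and promise no warehouse lifetime.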